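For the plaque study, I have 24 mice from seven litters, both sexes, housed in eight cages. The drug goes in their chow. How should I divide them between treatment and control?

Randomise whole cages, four to drug and four to control, balancing sex first and litter second. Cage mates share food, so the cage is your experimental unit.

List each cage's sex, litters, age and number of mice. Pair cages of the same sex that match best on litter and age, then toss a coin within each pair. With four cages of each sex, that gives two male and two female cages per arm. If the sexes split five and three, pair the two leftover cages together. Aim for about 12 mice per arm, but accept 11 and 13 if it spreads the litters better, since sex, age and litter can all affect plaque load.

Four cages per arm will only reliably detect a fairly large effect. If the mice are newly weaned and you have space, about twelve cages of two would be better, with same-sex littermates going to opposite arms. Adult females can usually be regrouped, and cages of four can be split into pairs, but don't mix unfamiliar adult males, because they fight. If birth dates are more than a week or two apart, stagger the start and collection so that ages match.

Give controls the same base diet, milled and pelleted the same way, and put everyone on it for a week beforehand. Weigh the mice and each cage's food at least weekly, and more often at first. That gives you an approximate dose and catches unpalatable chow, which matters because eating less can itself reduce plaques. Intermix the arms on the rack, stain them together and count blind.

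For analysis, use a mixed model with treatment and sex as fixed effects and cage as a random effect, adding litter if the data support it. A paired comparison of cage means is a sound, simpler alternative. Choose beforehand, and treat any sex difference in drug response as exploratory.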